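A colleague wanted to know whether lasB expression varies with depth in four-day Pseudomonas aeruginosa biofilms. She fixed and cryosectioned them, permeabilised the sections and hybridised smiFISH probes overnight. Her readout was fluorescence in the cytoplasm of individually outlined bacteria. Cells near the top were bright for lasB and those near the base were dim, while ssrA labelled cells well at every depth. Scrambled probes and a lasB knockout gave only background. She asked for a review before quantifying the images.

Most people would first subtract the background and plot intensity per cell against depth, and that is the right analysis here.

Dim signal in a biofilm needs a different reading when the target lies on extracellular DNA fibres. RNA there is complexed with the DNA, which keeps probes out, so a titrated, partial DNase I digestion must precede hybridisation. Her measurement, however, comes from the cytoplasm. Those transcripts are not bound to matrix fibres, and access to them depends on ordinary permeabilisation. Good ssrA labelling at the base also indicates that probes entered the deeper cells. Digesting the matrix would add a variable and could loosen the structure she is mapping.

She should keep her protocol and image all sections with the same settings. She can then subtract the background measured in knockout cells, group cells by distance from the base and compare profiles across independently grown biofilms. If the gradient holds, she can report that the upper cells contain more lasB mRNA.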